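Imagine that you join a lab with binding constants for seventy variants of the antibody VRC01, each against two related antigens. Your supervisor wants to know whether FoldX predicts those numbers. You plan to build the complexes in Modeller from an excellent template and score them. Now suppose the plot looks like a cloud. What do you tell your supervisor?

Notice that only one program supplied the coordinates. In this VRC01 system, building with Rosetta roughly doubles FoldX's correlation with affinity, from the very same excellent template. Whether other complexes follow suit is unsettled.

So before you condemn the score, build fifty or more variants with both programs and prepare them identically. Average ten to twenty models per variant. Correlate with measured binding free energy, one antigen at a time, and resample the variants to see whether the gap holds. If it does, choose builder and score as a team, and confirm them on variants you kept back.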